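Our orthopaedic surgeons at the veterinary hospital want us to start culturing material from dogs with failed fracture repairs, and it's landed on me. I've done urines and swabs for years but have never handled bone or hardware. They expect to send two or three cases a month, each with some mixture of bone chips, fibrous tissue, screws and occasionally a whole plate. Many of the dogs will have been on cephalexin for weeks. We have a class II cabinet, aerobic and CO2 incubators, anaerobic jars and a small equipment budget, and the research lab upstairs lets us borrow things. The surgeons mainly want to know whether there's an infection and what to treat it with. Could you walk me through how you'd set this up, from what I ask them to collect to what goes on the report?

Build it around multiple tissue cultures. Ask for three to five deep samples, taken with separate instruments, and hardware in its own sterile container, all delivered within two hours. Discourage swabs. If clinically safe, stop cephalexin two weeks beforehand, and record the last dose regardless.

In the cabinet, grind each tissue or bone sample in 1 to 2 mL of sterile saline. Coarse chips may trap the few bacteria surviving antibiotics, so if bone resists grinding, try borrowing a bead beater for about 15 seconds, using sealed reinforced tubes and metal beads. The benefit for bone is uncertain, so compare both methods on split samples first. Gram stain the suspension and inoculate blood and MacConkey agar in air, chocolate in CO2, anaerobic blood agar and thioglycollate. Keep aerobic plates five days, and anaerobic plates and broth 14, at 35 to 37 °C.

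If upstairs has an ultrasonic bath, cover hardware with saline, vortex 30 seconds, sonicate sealed for five minutes at about 40 kHz, vortex again and plate 100 µL. Otherwise, vortexing alone is reasonable. Run a saline blank too.

The same organism in two or more samples supports infection. A single scant or broth-only skin organism suggests contamination, but discuss any Staphylococcus pseudintermedius or S. aureus with the surgeon.

Report organisms, number of positive samples, your interpretation and susceptibilities using veterinary breakpoints. Screen S. pseudintermedius with oxacillin, since cefoxitin misses methicillin resistance. Issue a preliminary report at 48 hours, and state that negatives after antibiotics don't exclude infection. Frozen spare tissue allows 16S PCR in those cases.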